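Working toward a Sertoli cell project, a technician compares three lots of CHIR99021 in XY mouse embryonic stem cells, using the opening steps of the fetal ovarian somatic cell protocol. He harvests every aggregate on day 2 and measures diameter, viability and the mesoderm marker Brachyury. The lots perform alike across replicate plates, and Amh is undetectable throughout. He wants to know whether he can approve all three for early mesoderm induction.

Approve all three lots for that purpose, with the assay unchanged.

**When would an XY culture need redirecting?** It needs redirecting when it continues toward Sertoli cells, because this protocol otherwise yields ovarian cells. One then adds 20 μM IWR1 on day 4, keeping BMP4 and FGF9.

**Does absent Amh signal that problem here?** No. He harvests on day 2, before supporting cells exist, so no Amh is expected.

**What should decide approval?** He should compare Brachyury, size and viability as usual. Inhibiting WNT this early would oppose the very activity he is testing.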